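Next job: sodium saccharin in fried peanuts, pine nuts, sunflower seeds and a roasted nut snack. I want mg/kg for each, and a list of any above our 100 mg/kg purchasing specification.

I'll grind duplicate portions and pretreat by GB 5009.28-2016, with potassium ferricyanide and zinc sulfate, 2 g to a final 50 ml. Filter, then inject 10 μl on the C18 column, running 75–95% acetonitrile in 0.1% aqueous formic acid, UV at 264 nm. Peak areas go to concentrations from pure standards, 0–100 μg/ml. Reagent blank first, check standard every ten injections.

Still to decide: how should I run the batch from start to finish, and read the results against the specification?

Let's follow the saccharin. It enters water readily, but fat can hinder extraction, so we need the standard's hexane defatting step. Clarification normally uses ferrocyanide with zinc acetate. Zinc sulfate should serve, but we should check that bottle, since residual ferricyanide absorbs UV.

The larger problem comes at the column. Saccharin is a small, polar anion, and at 75–95% acetonitrile it will elute essentially unretained, alongside salts and roasting products. Our limit corresponds to only 4 μg/ml, so their absorbance could easily fail a compliant lot. Pure standards and reagent blanks could still look perfect.

We should therefore change the gradient before running the batch. Start around 5% acetonitrile, ramp to roughly 50%, then wash and re-equilibrate. Confirm retention at two to three times the void time or more, and separation in each matrix using spectra and 100 mg/kg spikes, aiming for roughly 90–110% recovery through extraction and filtration.

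Then we run the blank, standards concentrated around 1–10 μg/ml, duplicates and spikes, with checks every ten injections and at the end. Multiplying μg/ml by 25 gives mg/kg, using the specification's salt and hydration basis. We list confirmed results above 100 mg/kg and repeat those within measurement uncertainty of it. The original gradient cannot support that list.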